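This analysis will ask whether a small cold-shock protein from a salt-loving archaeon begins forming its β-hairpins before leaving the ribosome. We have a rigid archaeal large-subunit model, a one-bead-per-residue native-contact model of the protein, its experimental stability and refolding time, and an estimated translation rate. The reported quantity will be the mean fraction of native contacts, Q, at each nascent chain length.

Such profiles arise from three simultaneous processes: residues are added, contacts form locally, and the chain diffuses toward the exit. Allowing time only for contact formation overlooks the third. When addition outpaces diffusion, the chain appears to become compressed, and artificially high Q could pass for early hairpins.

We will fit the contact energy to the experimental folding free energy, since overly strong contacts can trap chains in the tunnel. Our initial interval will equal the real time per residue multiplied by simulated refolding time and divided by experimental refolding time. Escape times after release will provide a rough check on transport.

The acceptance criterion will be agreement with tenfold slower growth. Using 40 independent trajectories per rate, we will compare mean Q and its uncertainty length by length, and adopt the shortest interval that agrees. Any later speedup must meet this criterion again.

Compression is a tentative explanation, so we will check whether any excess Q vanishes without the ribosome. If Q instead stays low, we will prefold chains in the tunnel with stronger contacts and restore the fitted energy. Prompt melting would indicate instability rather than insufficient time.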